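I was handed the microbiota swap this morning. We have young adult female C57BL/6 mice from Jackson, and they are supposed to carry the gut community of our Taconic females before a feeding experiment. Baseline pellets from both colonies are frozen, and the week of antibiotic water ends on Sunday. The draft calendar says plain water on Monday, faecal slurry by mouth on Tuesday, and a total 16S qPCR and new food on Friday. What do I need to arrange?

Friday is my problem. Gavage feels reliable because I control the dose, but it takes about a week to produce a donor-like community, and caecal contents are no quicker. I would be feeding a half-assembled microbiota.

Co-housing gets these mice there in roughly a day. On Tuesday I'll put each recipient with one untreated, age-matched Taconic female in a fresh cage with autoclaved supplies. I'll collect pellets on Wednesday, on Friday and weekly afterwards. Stability after separation before two weeks is unknown, so donors will stay in every group and share the food.

The qPCR would reassure me whatever happened, since bacterial numbers recover in about four days without any transfer. I need sequencing that shows Taconic-specific variants arriving and Jackson-specific ones staying scarce, compared with both untreated colonies and an antibiotics-only group.

If we later want the opposite swap, I'll pilot it separately for four weeks. Gavage can work one way between colonies and fail in reverse, even after antibiotics, and I can't assume cage mates would fix that.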